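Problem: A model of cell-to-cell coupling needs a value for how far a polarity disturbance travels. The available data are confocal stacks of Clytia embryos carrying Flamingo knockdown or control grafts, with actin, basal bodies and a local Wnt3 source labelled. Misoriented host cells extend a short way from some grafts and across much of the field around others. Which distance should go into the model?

Reorientation around a graft can come from either the knockdown or incomplete integration. A badly integrated graft can act as an aboral pole, and host cells relay its influence over long distances. Averaging all embryos could therefore give your model a distance that mostly reflects healing.

1. Return to the actin stacks and build side views or surface reconstructions. Replace compressed or shallow acquisitions, which can conceal protrusions.
2. With basal bodies hidden, compare graft height and cell elongation with ungrafted epithelium. Flag any graft that bulges, forms a radial rosette, or has a smooth boundary wrapped in elongated host and donor cells. This step matters most.
3. Score controls identically. They should differ only in the knockdown and be numerous enough to reveal occasional failures.
4. Reserve flush, unflagged grafts for the estimate. Analyse the others separately and give their frequency per treatment, since depletion could affect integration.
5. Measure each graft's distance from the Wnt3 source. Proximity can mask reversal, so do not enter nearby negatives as a range of zero.
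6. Compute atan2(Δy, Δx) from apical centroid to basal body, counting offsets under 1 µm separately as unpolarised. Obtain circular means and spreads within the graft and at increasing distances orally, laterally and aborally.
7. Inspect the pattern. Flamingo loss should spare oral and lateral neighbours, with polarity detouring around the patch and reversing aborally. An artefactual pole is radial and continues smoothly across the border. Both give reversal behind the graft.
8. Find the aboral distance at which orientation returns to the control range, and give the model the distribution of these values across embryos.

These patterns rest on few embryos, and strain is only a probable cause of the artefact. Check your estimate in flat mosaics made by injecting morpholino and tracer into one blastomere at about the 16-cell stage.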